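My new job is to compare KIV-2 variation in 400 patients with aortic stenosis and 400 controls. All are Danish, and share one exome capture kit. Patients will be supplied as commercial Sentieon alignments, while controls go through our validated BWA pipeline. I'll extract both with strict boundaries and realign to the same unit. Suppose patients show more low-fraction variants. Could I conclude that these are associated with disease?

Tracing each group backwards, I find that their paths merge only after the data have been filtered. A shared last step looks like standardisation, but it operates on whatever each earlier filter let through. If the filters differ between groups, their differences become group differences.

For me the filter is genome mapping, which rules on whether a read is KIV-2 or a neighbouring kringle. A few extra neighbour reads in patients would yield just such low-fraction variants. The bias could also run the other way, by removing true reads. Since pipeline and diagnosis coincide completely, no covariate could separate them, and I might publish a mapping artifact as a risk factor. Sentieon's being a reimplementation of BWA-MEM is no guarantee, because settings and reference may matter too.

I couldn't claim an association, then. The initial alignment still shapes calls after everything is realigned to one unit. I'll regenerate paired FASTQs from the patients' entire BAMs, grouped by read name, and remap to the whole genome with exactly the controls' aligner, version, options and reference. After extracting afresh, I'll check some of each group against repeat-specific amplicons. An excess will be worth interpreting only if it survives that.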